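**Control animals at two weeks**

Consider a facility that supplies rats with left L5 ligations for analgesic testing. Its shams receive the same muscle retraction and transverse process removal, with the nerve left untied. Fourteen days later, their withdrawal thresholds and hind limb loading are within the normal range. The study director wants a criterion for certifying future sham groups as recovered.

A certificate based on these readings could label hyperalgesic rats as normal, because neither test measures reactions to painful forces. Instead, grade responses from 0 (none) to 4 (licking or biting) with filaments up to 100 g, before surgery and on day 14. Calculate the area of the curve above a mean score of 1.2, from the preoperative threshold to the strongest filament. Certify recovery only when the confidence interval excludes a meaningfully larger operated-side increase than in naive rats. Published findings are mixed, so verify the effect locally.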